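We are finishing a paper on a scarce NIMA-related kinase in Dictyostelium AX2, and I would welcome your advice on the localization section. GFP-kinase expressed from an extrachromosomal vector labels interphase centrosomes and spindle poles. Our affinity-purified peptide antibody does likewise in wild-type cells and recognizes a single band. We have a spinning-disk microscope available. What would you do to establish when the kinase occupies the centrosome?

I would film a knock-in before claiming continuous residence. Your vector may supply enough kinase to make temporary binding look permanent. Your antibody may also recognize one of the centrosome's many coiled-coil proteins, concealed in the same band. Since both faults give constant labeling, neither experiment confirms the other.

1. Build a construct containing the last 500–700 coding base pairs without the stop codon, codon-optimized mNeonGreen, a resistance cassette and 500–700 downstream base pairs. Add no promoter for the fusion. Linearize it, transform, and verify replacement by genomic PCR.
2. If fluorescence is weak, switch to two mNeonGreen copies joined by a flexible linker, using different codons to discourage recombination. Do not raise expression.
3. Compare growth, development and mitotic duration with AX2. Normal growth can conceal a slow early mitosis.
4. Coexpress red tubulin. Set zero at interphase microtubule breakdown and identify anaphase by spindle elongation.
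5. Leave log-phase cells overnight in low-fluorescence medium, then replace it with fresh medium containing 2 mg/mL ascorbic acid. Record about ten slices, 0.3 µm apart, every 15 seconds. A random field usually provides a division within a couple of hours, including its lead-up.
6. Score each cell's signal appearance and loss. With event time t, anaphase onset A and cytokinesis C, use t/A before anaphase and (t−A)/(C−A) afterward. Negative values precede mitosis. Give means, standard deviations and cell numbers.
7. Check that the positive fraction of an unsynchronized culture roughly equals the occupied fraction of the cycle.

If a healthy line shows only a short visit, favor that result, but call the kinase "not detectable" at other times, since faint pools can escape detection and tags can affect targeting. Evidence for the cross-reaction explanation is thin, so test your antibody on null or depleted cells if feasible.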